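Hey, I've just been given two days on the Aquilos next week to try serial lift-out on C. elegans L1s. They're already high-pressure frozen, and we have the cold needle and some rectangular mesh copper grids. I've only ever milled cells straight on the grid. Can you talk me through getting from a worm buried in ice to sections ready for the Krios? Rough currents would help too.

Extract one worm in a block, then slice it onto your grid. Budget a day for that and a day for thinning, practising attachment on empty ice first.

Locate the worm by cryo-fluorescence, sputter coat and add GIS platinum. Trench at 30 kV and 3 nA, leaving a bridge. Carrier samples also need undercutting at 1 nA.

Attach the needle, ideally through a copper adapter for grip, by redeposition at 300 pA with single-pass cross-sections. Cut the bridge and lift.

Trim the block to fit between your clipped grid's bars, weld both sides, slice off 3 to 4 µm at 1 nA, and repeat.

To limit curtaining, lightly GIS coat the section tops so the leading faces polish smoothly, polish those faces at 1 nA, then coat them. The top coat's benefit varies between labs, so compare sections with and without it.

Thin at 300, 100 and finally 30 to 50 pA to about 200 nm. Load with the milling direction perpendicular to the Krios tilt axis.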